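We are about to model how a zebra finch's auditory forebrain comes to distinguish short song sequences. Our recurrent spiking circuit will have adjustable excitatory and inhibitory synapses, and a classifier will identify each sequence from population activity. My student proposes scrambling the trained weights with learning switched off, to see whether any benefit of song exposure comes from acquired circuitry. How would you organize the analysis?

Build it around a random circuit that never learns. Redraw the starting weights and scale inhibition until the inhibitory-to-excitatory strength ratio equals the trained circuit's. Play the same songs to the original, trained and rescaled circuits, fit separate classifiers, and score unseen trials over several seeds.

For easy three-stimulus classification in integrate-and-fire models where learning strengthens inhibition, this control regains almost the entire benefit, even though frozen, scrambled weights perform at chance. Scrambling can thus break a circuit whose benefit never required learning specific connections. Sequence memory may differ, so measure the recovery here and exclude that share from your claim about acquired circuitry.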